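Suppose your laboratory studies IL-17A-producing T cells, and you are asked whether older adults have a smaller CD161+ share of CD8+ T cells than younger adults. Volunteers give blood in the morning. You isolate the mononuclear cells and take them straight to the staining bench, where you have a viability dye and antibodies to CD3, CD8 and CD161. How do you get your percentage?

Most of you would stain the surface of the live cells, and you would be right. When would that let you down? After strong stimulation with PMA/ionomycin, CD161 apparently moves inside the cell, and you would add clone DX12 after permeabilization to avoid an undercount. But these cells came directly from the blood draw, with no stimulation to drive that loss. So apply your viability dye, stain all three markers before any fixation, and divide the live CD161+ CD8+ T cells by all live CD8+ T cells.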